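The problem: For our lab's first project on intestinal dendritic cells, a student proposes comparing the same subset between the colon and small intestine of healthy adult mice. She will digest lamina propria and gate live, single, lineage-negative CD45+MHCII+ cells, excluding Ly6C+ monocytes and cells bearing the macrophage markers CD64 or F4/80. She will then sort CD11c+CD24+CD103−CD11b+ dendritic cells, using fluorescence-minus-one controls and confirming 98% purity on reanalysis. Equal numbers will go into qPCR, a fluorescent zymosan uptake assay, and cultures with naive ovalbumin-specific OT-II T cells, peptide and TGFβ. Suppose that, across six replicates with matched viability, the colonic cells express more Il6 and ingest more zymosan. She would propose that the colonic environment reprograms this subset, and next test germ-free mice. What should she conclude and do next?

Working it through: Her claim requires that the two tubes hold the same kind of cell, differing only in where it lived. Before getting to that, I can set aside dying cells and sloppy sorting, given the matched viability and purity. Ordinary monocytes and macrophages are reasonably well excluded, and six replicates make chance an unappealing explanation. The colon's digestion could induce some Il6, but that explains greater particle uptake less readily.

What does 98% purity establish, though? It shows that the cells fall back inside her gate, and says nothing about how many populations share that gate. These markers were chosen to separate dendritic cells from macrophages and to divide them broadly. They don't guarantee equivalence between organs.

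Here I am relying on what I know of the mouse gut. In the small intestine, most CD11b+ dendritic cells express CD103, whereas in the colon a much larger share lack it. CD103 is itself responsive to local signals, and the negative fraction is heterogeneous, including less mature cells and cells with monocyte-like features despite little CD64. Her gate therefore takes a minority remainder in one organ and much of the compartment in the other. If an avidly phagocytic, Il6-rich population is simply more frequent in the colonic tube, both results follow without any cell being reprogrammed. Equal cell numbers cannot correct that.

Would germ-free mice settle it? Removing microbes could change either the mixture or the behaviour of each cell, so losing the difference would leave her with the same ambiguity, at considerable expense.

She should conclude that the cells in this gate differ in aggregate between the sites. I think a difference in composition is quite likely to contribute, although it remains unproven. Her next experiment should be single-cell RNA sequencing of that gate from both organs, with antibody tags for candidate dividing markers such as CD14, CD26 and CCR2. She can then sort matching subpopulations and repeat the Il6 and zymosan assays. If the difference disappears, she has found a shift in composition. If it persists between matched cells, the germ-free experiment becomes worth doing.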